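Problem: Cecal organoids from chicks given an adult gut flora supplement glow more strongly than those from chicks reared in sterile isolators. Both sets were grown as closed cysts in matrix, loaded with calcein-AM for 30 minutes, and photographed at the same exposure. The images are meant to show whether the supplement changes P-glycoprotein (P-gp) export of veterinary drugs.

Action: Report the brightness difference, but leave the direction of any P-gp change open. Calcein-AM fluoresces only after esterases cleave it, and gut microbes can strongly induce carboxylesterases alongside P-gp. Organoids that pump more can therefore glow more. Inward-facing cysts also keep exported dye in their lumen.

This explanation is unproven in chicks, so check hydrolysis rates per unit protein in lysates. To compare pumping, measure rhodamine 123, which needs no activation, across intact monolayers on inserts. Divide basolateral-to-apical permeability by the reverse, and compare how far tariquidar lowers that ratio in each group.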